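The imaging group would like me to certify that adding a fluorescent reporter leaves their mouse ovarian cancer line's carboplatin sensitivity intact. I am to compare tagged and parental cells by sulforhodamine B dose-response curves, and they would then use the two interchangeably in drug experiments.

I'm being asked to claim no change, which our usual 72-hour exposure can't settle alone. It misses carboplatin resistance that exceeds tenfold by 120 hours in miR-141-inhibited OVCAR-3 cells. I don't know that a reporter in mouse cells could hide anything similar, but duplicate plates are little trouble.

So I'll treat for both 72 and 120 hours, at a density that allows continued growth, and calculate tagged-to-parental IC50 ratios with confidence intervals. A gap means withholding approval. If both pairs of curves overlap, I'll certify no detectable difference through 120 hours.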